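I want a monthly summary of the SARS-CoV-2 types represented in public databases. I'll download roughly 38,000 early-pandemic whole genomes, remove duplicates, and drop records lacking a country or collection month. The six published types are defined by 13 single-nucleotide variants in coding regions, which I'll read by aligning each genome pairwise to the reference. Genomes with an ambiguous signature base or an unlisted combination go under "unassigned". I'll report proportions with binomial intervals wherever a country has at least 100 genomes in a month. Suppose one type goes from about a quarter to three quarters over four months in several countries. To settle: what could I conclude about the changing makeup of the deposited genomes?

Imagining that this rise later proved wrong, I would first look for genomes confidently given the wrong type, since those would never show up in my unassigned count. Could pairwise alignment do that? These genomes are nearly identical to the reference, and the 13 sites are substitutions in coding regions, with long matching flanks to anchor them. A multiple alignment would add almost nothing. An occasional nearby deletion or run of Ns could disturb a call, but that would usually produce a gap or an unlisted combination. To create a fifty-point shift, misreading would have to affect a large share of genomes, mimic a valid signature and change with time. I can't see a credible route to that, provided I read the sites in reference coordinates.

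Next I would look at the denominator. If one type increasingly failed at a signature site, dropping those genomes could inflate another. But I am keeping them as unassigned, so a loss large enough to matter would be visible in the monthly table.

The step my intervals really can't see is who got sequenced and deposited. Outbreak investigations, travellers and a few prolific laboratories can dominate a country's month. That could matter considerably for estimating infections, but my question is about the database, and those records are part of its makeup. At 100 genomes, the intervals are roughly nine points either way, far smaller than the change.

I could therefore conclude that this type rose from about a quarter to about three quarters of the deposited genomes with usable metadata, by collection month, in each of those countries, becoming the predominant type in those collections. I would report the counts, unassigned fraction and download date alongside it. The summary stands as planned, although it would not by itself establish community prevalence or greater transmissibility.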